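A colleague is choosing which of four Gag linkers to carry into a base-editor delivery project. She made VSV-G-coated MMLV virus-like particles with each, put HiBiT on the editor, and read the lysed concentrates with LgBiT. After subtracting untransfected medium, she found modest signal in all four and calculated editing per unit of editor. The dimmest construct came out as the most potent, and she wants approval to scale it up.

Her winner has the smallest denominator, and her blank contains no particles. Untagged MMLV/VSV-G particles can give lytic signal themselves, so that denominator might be mostly background. Before choosing, she should make about three matched preparations with untagged editor, read everything together, and measure p30. Using buffer-subtracted readings in the linear range, specific signal is tagged − untagged × (tagged p30/untagged p30). She should calculate potency only where this exceeds three standard deviations of the untagged preparations at that input. Elsewhere, the editor is undetected above particle background and the ratio is unusable.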